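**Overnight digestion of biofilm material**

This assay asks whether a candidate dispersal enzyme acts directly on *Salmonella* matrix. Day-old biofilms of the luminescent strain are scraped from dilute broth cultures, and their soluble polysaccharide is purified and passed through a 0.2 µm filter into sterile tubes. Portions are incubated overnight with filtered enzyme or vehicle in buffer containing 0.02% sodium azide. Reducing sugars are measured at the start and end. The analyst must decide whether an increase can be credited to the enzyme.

The substrate has been purified and sterile-filtered, so there are no biofilm cells to respond. Azide dose becomes a problem when a living, established biofilm must be silenced. That can take about 6% (w/v) for 2 hours and calls for a luminescence titration. Here azide only discourages stray contaminants, and the usual procedure applies.

1. **Keep azide at 0.02%.** This is an ordinary preservative use, and a much higher salt load could disturb the enzyme.
2. **Run substrate-only and enzyme-only tubes.** These reveal spontaneous breakdown and any signal from the enzyme preparation.
3. **Prepare sugar standards in the same buffer.** This accounts for buffer effects on color development. Use an alkaline detection reagent and segregate the waste, because acid releases toxic hydrazoic acid from azide.
4. **Subtract both control changes from the change in the digest.** The remainder estimates newly formed reducing ends.
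5. **Report a reproducible net increase as direct cleavage.** No cellular response is available to explain it. Removal of intact biofilm needs its own assay.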